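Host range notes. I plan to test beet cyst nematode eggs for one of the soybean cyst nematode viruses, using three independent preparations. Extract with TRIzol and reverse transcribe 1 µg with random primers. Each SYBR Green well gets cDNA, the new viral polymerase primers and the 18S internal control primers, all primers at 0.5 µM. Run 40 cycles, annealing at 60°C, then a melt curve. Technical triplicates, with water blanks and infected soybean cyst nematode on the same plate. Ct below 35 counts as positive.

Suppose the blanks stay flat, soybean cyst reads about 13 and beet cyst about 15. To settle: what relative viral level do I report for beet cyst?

The viral and 18S primers share a well, and SYBR Green gives one fluorescence signal for all double-stranded DNA. Each Ct therefore combines both products, with no separate reference value to normalise against. 18S is so abundant in randomly primed cDNA that it could easily give Cts of 13 and 15 by itself, so virus-free eggs would also pass my cutoff.

Primer dimers are an unlikely explanation this early, especially with flat blanks. The unwanted signal is the real 18S product. The melt curve might show a second peak, but it cannot divide a Ct between targets, and 18S could exhaust the reaction before a scarce viral product appears.

I can't report a relative level, or even call beet cyst positive. Reading the two-cycle gap as a quarter as much virus would be unjustified. I'll rerun the cDNA with viral and 18S primers in separate wells, diluting the template for 18S. If the viral reaction amplifies, I'll confirm its product by melt temperature and sequencing, then calculate the level normalised to 18S.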